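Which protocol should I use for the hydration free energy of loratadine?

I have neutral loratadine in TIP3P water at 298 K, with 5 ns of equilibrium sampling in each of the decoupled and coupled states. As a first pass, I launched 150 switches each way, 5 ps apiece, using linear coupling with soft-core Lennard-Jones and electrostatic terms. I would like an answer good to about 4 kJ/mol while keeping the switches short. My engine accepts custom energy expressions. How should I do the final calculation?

A molecule that size needs a substantial cavity. Under fast linear coupling, water sits inside it for much of the insertion and leaves late, dissipating work and making the estimate less reliable. Enveloping distribution sampling (EDS) with negative s and a moving offset counters that delay.

1. Retain both soft-core terms. Call the decoupled state A and the coupled state B.
2. Compute ΔU = U_B − U_A over both equilibrium runs, using the same energy definitions as in the switches. Record the means μ and standard deviations σ, making sure singular overlaps do not dominate.
3. Make the offset E(λ) = (1−λ)μ_A + λμ_B.
4. Calculate s = αkT/(|μ_A−μ_B| + 2σ_A + 2σ_B), taking α = −10 at first.
5. Enter U = −(sβ)⁻¹ ln[(1−λ)exp(−sβU_A) + λexp(−sβ(U_B−E))], where β = 1/kT. State B's forces now carry the weight λ/[λ + (1−λ)exp(sβ(ΔU−E))]. When slow water keeps ΔU above E, negative s lifts this weight above λ and opens the cavity earlier. The weight may rise and fall, which can be normal.
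6. Run pilots with λ changing linearly in each direction, including the contribution of E(λ) to the work.
7. Compare (⟨W_forward⟩ + ⟨W_backward⟩)/2 with your first pass and adjust α to reduce it. Near zero you regain linear coupling, while very negative values confine the intermediates too tightly. Plots of ΔU and nearest solute–water distance against λ should show the two directions drawing together.
8. Run production, solve the Bennett acceptance ratio, and add E(1) to the A-to-B value, since the path finishes at U_B − E(1).

Expect the benefit mainly on insertion, with errors typically smaller by a couple of kJ/mol under standard soft-core settings. That expectation rests on one force field, so rely on your pilots. If forward and negated backward work histograms hardly overlap, go to 10 ps or longer. EDS will not make 1 ps switches trustworthy.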